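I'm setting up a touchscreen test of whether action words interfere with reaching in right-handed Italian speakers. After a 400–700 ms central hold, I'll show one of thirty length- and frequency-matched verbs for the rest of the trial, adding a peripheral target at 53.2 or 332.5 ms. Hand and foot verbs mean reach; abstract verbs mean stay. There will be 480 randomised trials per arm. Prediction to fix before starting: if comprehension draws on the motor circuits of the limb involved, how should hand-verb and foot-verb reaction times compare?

Reaches should start later after hand verbs than after foot verbs. I expect a small difference, roughly ten to a few tens of milliseconds, most clearly at the 53.2 ms delay.

If understanding a hand verb recruits circuits that also prepare an arm movement, the two jobs will compete when they overlap in time. Foot verbs should draw mainly on leg circuits and so interfere less. At the short delay, the target arrives while the word is still being understood, giving the greatest overlap. By 332.5 ms much of that processing will be done, so the difference may shrink, although I won't require it to vanish.

Could shared circuits prime the reach instead? That is plausible when a word has already been understood and describes a compatible movement. Here the meaning must be worked out to decide whether to move at all, while the reach is being prepared, so interference is the reasonable directional prediction.

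Both verb classes call for the same decision and movement, and they are matched for length and frequency and randomly intermixed. General reading and decision demands are therefore shared. Abstract verbs supply the no-go trials and contribute no reaction times.

I'll measure from target onset to finger lift on correct trials, comparing verb classes within each delay and arm. The prediction to record is that hand-verb minus foot-verb reaction time will be positive.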